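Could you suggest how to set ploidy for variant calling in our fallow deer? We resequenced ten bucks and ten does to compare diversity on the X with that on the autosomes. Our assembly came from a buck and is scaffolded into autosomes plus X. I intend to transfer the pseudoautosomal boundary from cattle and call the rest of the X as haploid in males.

Measure linkage before using the cattle boundary. A buck's assembly can conceal megabases of Y within its X or even an autosome, so you could be genotyping DNA that does never carry.

Divide each deer's windowed coverage by its autosomal average, preserve zeros, and scan the doe:buck ratio along every chromosome. Call males haploid where it approaches two and diploid where it approaches one. Anything under roughly 0.3 is suspected Y: confirm buck-only amplification by PCR and drop it from both diversity estimates. Mask ambiguous windows too, because genuine Y sometimes misses that threshold.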